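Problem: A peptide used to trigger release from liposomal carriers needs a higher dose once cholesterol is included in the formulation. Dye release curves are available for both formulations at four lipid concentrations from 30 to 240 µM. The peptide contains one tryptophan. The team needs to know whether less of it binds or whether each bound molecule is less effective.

The usual remedy compares equal-leakage fits, but their partition coefficients are apparent and may be severalfold too large, confusing binding with effectiveness. Support for that size is thin, so check both formulations directly.

Take blank-subtracted tryptophan spectra under matching dye-free conditions at each relevant peptide and lipid concentration, since partitioning need not change steadily. Resolve each into two log-normal bands, holding the free band's position and width to a peptide standard in buffer. Its amplitude relative to that standard gives free peptide. Replot release against (total − free)/lipid. Overlapping curves implicate binding, whereas separated curves indicate altered effectiveness.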